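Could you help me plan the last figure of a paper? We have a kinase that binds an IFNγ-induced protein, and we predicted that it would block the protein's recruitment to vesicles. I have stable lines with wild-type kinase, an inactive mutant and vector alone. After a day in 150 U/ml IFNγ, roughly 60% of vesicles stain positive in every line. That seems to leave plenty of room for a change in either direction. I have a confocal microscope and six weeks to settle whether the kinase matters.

The fraction of positive vesicles can plateau far below 100%, so your 60% may already be the ceiling. At that dose, the target could be plentiful enough to outstrip the kinase, and vesicles could shed much of their protein while still passing as positive. Give priority to weaker induction and intensity measurements.

In week one, expose the vector line to 0, 0.1, 0.3, 1, 3, 30 and 150 U/ml for 24 hours. Blot for the target and plot vesicle brightness against dose. Choose two or three doses where the curve rises, starting at the first reliably measurable one. That could be several hundredfold below your current dose. The precedent is slim and target excess is an unproven explanation, so trust your own curve.

In weeks two to four, run independent comparisons of all three lines at those doses and at 150 U/ml. Verify that they make similar amounts of target. Identify vesicles by an organelle marker with the target channel hidden, starting with 20–40 per condition each time. Hold laser power and gain constant, avoid clipped pixels, and subtract local background.

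In week five, test phosphorylation of the target directly, since it may be detectable even where recruitment looks normal. A phosphospecific antibody will serve once validated in cells lacking the target. If a partial inhibitor of recruitment is known, confirm that your assay detects it.

In week six, express each dose in each experiment as reduction = 1 − (mean wild-type intensity / mean control intensity), with confidence intervals across experiments. Show intensity distributions together with the percentages.

If only the active kinase dims vesicles, and the gap closes as IFNγ increases, your original conditions probably concealed its effect. If the lines overlap throughout the responsive range, you have a convincing negative figure.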